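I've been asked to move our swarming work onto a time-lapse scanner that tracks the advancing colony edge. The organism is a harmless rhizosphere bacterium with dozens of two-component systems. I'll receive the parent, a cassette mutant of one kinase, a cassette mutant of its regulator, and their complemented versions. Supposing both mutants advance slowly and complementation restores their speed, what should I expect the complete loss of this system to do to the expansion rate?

I can't predict that from these strains. Each mutant may still make the other half of the pair. Adding the missing gene restores both signalling and partnership, so even a perfect rescue curve won't tell me which mattered. Finer time resolution doesn't help with that.

There is a Burkholderia pair for which a cassette in either gene impairs swarming, yet disrupting both leaves it vigorous. Cross-talk from the leftover protein might explain this, though so might construct effects. My pair needn't behave that way, so I should be ready for either a slow or a normal double mutant.

I'll make two independent doubles and scan them in the same runs as the singles and parent, fitting speeds before the fronts approach the wall. I'll fix a meaningful slowdown in advance and accept "normal" only if the confidence interval rules it out.

If the doubles keep pace, I'll report that expansion doesn't need this system on our agar. If they lag like the singles and recover with both genes, I'll report that it does.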